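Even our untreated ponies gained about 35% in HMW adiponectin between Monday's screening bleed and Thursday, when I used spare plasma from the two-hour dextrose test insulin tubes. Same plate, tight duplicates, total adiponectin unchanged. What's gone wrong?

Probably nothing is wrong with the assay. My best bet is that you compared a resting sample with one taken after a glucose load. An in-feed dextrose test can raise HMW adiponectin by this much within two hours while total stays put, because a larger share circulates in the HMW form. Your untreated ponies had the dextrose too.

I would check in this order:

1. Run any time zero plasma from Thursday beside Monday's and the two-hour samples. If time zero matches Monday, the rise happened during the test, and you should use only pre-dextrose samples. If it is already high, look at feeding, transport or handling between days.

2. Compare tube types and processing. A different anticoagulant or additive could affect the HMW assay alone, particularly if your kit has a protease digestion step. Split one bleed between both tube types, and standardise on one if they disagree.

3. Serially dilute a few pairs. If the gap closes, suspect interference in the two-hour plasma and work at a dilution where results are linear.

If you have no time zero plasma, bleed about six untreated ponies before and two hours after dextrose, then repeat on another morning without it to separate sugar from time of day.

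Don't subtract 35% across the board, because some ponies rise a lot and others not at all. You can still compare treated and untreated groups within Thursday, provided you report the values as post-dextrose and the groups are balanced for sex and bodyweight, since mares and lighter animals tend to rise more. In future, draw the adiponectin tube just before the test meal.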